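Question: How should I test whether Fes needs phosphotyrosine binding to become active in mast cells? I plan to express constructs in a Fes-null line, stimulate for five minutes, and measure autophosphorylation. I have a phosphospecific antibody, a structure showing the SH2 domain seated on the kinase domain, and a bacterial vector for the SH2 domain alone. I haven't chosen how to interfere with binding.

Best answer: Most people would worry about endogenous Fes masking the result, but your null line takes care of that.

I would think harder about disabling a part that also touches the working end of the enzyme. Activities housed in one structure depend on some of the same residues, so a change aimed at one can take another with it. RNA helicases offer an example: a mutation that blocks ATP hydrolysis, borrowed to trap partner proteins, can weaken partner binding as well, possibly by altering conformation.

Your obvious tool is a substitution of the conserved pocket arginine, and the second activity at risk is stimulation of the kinase by direct contact. If both suffer, you will charge the whole loss to ligand binding.

In Fes, changing that arginine to methionine leaves the domain folded but perturbs interface residues even without ligand. The evidence covers only that substitution and doesn't prove a weakened contact, so screen several. Make ¹⁵N-labelled wild-type and mutant domains, and record ligand-free ¹H-¹⁵N HSQC spectra at the same pH, salt, temperature and concentration. Flag peaks that vanish or move about two standard deviations above background, and locate them on the active structure. Take into cells a mutant that loses binding with changes confined to the pocket. If none qualifies, test ligand stimulation of purified wild-type enzyme.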